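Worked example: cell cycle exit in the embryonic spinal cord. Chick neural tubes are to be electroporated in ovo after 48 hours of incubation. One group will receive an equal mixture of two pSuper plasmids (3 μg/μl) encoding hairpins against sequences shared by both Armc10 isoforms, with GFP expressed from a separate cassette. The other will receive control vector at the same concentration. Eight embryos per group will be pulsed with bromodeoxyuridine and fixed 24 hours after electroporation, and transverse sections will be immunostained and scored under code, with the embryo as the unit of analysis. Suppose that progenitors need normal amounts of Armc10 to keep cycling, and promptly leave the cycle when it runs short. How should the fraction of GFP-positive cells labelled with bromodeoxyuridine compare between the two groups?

A bromodeoxyuridine pulse shortly before fixation marks cells in S phase, and GFP identifies those that received plasmid. At two to three days of incubation, most neural tube cells are cycling progenitors, so a substantial share of control GFP-positive cells should be labelled. Cells that leave the cycle keep their GFP and stay in the denominator while no longer incorporating the label.

The main question is whether Armc10 falls far enough within 24 hours. Hairpin expression, messenger decay and protein turnover all take time, and GFP does not itself prove silencing. To abolish the difference, however, depletion would have to be negligible in most transfected cells. Electroporation at this concentration delivers many plasmid copies, expression begins within hours, and two hairpins each cover both isoforms. Growth and division also dilute existing protein. Since the cells are assumed to need normal amounts and to respond promptly, partial depletion should suffice. Incomplete silencing is therefore more likely to reduce the effect than to hide it.

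A second consideration is that cells already in S phase will finish replication before exiting. That lag is a matter of hours, and with a cycle of roughly 12 to 16 hours, many should have passed through G1 with reduced Armc10 by the time of the pulse. Those that exit will tend to move laterally, so counts should include GFP-positive cells across the whole width of the tube.

The fraction of GFP-positive cells labelled with bromodeoxyuridine should be lower in the Armc10 hairpin group than in the control group. It is unlikely to reach zero, because plasmid dose and the timing of depletion vary between cells.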